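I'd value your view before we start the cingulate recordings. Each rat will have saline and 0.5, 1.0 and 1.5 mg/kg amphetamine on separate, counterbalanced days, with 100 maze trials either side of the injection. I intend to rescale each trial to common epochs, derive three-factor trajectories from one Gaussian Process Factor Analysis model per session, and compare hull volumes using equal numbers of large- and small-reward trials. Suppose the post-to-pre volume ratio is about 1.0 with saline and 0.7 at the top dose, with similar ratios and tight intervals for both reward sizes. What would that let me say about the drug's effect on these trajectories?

I start with what the ratio cancels. One model per session puts the pre- and post-injection trials in the same coordinates, with the same neurons, so arbitrary latent scaling drops out. Saline covers injection, elapsed time and ordinary satiety, while equal trial numbers remove the tendency of hulls to grow with more samples.

Could activity have moved into discarded dimensions? A volume ratio of 0.7 means about 11% less extent per axis, or roughly 20% less variance if the contraction is uniform. That much would have to leave the retained space. But the model is fitted to both halves, so a strong new post-drug pattern would help determine the factors. I would worry much more if it were trained only on pre-injection trials. Redistribution into many weak dimensions remains possible, and comparing residual variance between halves would show it, but the three-factor trajectories would still have contracted.

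I also ask whether anything differs under amphetamine that saline cannot cancel. Running speed and pauses may change, and rescaling aligns epochs without making behaviour identical. If longer trials were averaged into a fixed number of bins before fitting, they would be less noisy and could give smaller hulls. Fitting on fixed-width bins and then resampling to equal numbers of points largely avoids this. Since the trajectories are smoothed and follow the same task events, I would expect modest timing changes to affect their pace more than their extent. Duration-matched trials would be an easy check.

I would therefore say that 1.5 mg/kg amphetamine reduces the volume occupied by the dominant three-factor cingulate trajectories by about 30% relative to saline, similarly for both reward sizes. That describes the effect of the systemic drug during this task. It doesn't establish a direct cingulate action, a fall in total neural variance or weaker reward discrimination, and the lower doses need their own ratios.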